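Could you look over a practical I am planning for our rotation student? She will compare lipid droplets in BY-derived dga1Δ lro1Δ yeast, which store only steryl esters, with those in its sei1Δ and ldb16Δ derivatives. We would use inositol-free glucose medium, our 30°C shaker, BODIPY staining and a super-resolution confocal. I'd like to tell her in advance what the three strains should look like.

At 30°C she may see only a few small droplets and mild differences, which could suggest that neither gene matters. Have her start a second set at OD 0.1 and shake it at 37°C for 24 hours. Expect more droplets there, with both tiny and supersized ones in the mutants. Extra steryl ester probably contributes, though membrane lipids change too. She should check viability and plot whole size distributions, since the extremes can cancel in a mean. Base the practical on 37°C unless sei1Δ is already clearly abnormal at 30°C.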